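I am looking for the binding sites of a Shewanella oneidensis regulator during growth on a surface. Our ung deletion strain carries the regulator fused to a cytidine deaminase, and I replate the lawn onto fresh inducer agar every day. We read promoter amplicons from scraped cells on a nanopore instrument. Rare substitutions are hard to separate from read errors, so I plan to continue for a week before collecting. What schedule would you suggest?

The fraction of edited reads reflects which cells have multiplied, as well as how much editing has occurred. Replated lawns keep competing, so a week could push your signal down into the read errors. Editing can top out after about a day and then wane across targets, probably because edited lineages fall behind. The timing on agar is uncertain, so collect cells at 12, 24, 36, 48 and 72 hours and freeze part of each sample. Barcode amplicons from strong and weak known targets, follow each one's most edited base, and map sites using the sample where editing is greatest.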